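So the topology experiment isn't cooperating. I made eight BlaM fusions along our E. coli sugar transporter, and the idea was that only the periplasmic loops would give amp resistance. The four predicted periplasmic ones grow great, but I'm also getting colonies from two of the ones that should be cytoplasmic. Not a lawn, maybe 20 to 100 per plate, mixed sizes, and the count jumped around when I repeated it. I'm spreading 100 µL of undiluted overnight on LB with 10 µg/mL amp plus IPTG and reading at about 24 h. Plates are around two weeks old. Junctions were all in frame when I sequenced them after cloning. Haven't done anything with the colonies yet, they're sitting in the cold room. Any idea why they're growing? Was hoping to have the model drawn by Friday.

Most likely you're selecting rare mutants. You're plating over 100 million cells, so a resistant fusion would give a lawn, and fluctuating counts fit spontaneous mutation. Aging, low-dose plates and BlaM released by lysed cells could also let sensitive cells survive.

Pour fresh plates with IPTG and 0, 5, 10, 25, 50 and 100 µg/mL amp. Plate about 200 cells from fresh transformants of all eight (100 µL of a millionfold dilution of overnight), and read at 16 to 18 hours. Periplasmic fusions should form single colonies efficiently, while cytoplasmic ones shouldn't.

Restreak a few cold room colonies on amp alongside: mutants will regrow and sheltered survivors won't. Draw both sites as provisionally cytoplasmic for Friday, and blot for BlaM to check that the negative fusions are expressed.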